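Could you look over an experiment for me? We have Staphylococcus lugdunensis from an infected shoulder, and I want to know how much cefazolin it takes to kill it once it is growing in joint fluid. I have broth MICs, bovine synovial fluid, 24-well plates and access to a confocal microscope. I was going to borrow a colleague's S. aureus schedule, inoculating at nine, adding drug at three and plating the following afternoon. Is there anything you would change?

Choose your dosing time by aggregate size. Staphylococci gather into growing clusters in synovial fluid, and size may affect killing. Shaken S. aureus forms 5–30 µm aggregates in about 6 hours and visible clumps by about 9. S. lugdunensis may stay smaller, although evidence is thin and findings differ among labs, so check before borrowing that schedule.

1. Set your target. If you have fresh or fixed aspirate, inspect all of it for clumps, since small aliquots can miss them. Stain with SYTO 9 and measure each aggregate's widest span by confocal. Otherwise, use 5–30 µm provisionally, remembering that it is no clinical limit.
2. Pilot this isolate and fluid lot in your 24-well plates at 10^5 CFU/ml, 37°C and 200 rpm. Image from the first hour to well beyond the sixth. This step matters most.
3. Dose one set when most cells lie in target-sized aggregates and nothing is visible, restarting with a shorter incubation if it clumps. Dose another once clumps appear, if they do. Add an equal volume of double-strength cefazolin in synovial fluid directly. Never define readiness by poor killing, which builds in your answer.
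4. Count parallel wells at dosing. Disperse them with 5 minutes of bath sonication and 30 minutes of proteinase K (100 µg/ml, 37°C). Confirm dispersal by Gram stain, and check counts against a resazurin standard curve.
5. At matched loads, compare broth, synovial fluid dosed at inoculation, and preformed aggregates. The latter two represent prophylaxis and treatment, respectively.
6. After 24 hours, centrifuge the plates and read MICs. Disperse again and plate to find the concentration killing 99.9% of the load at dosing.

Compare both sizes before drawing broad conclusions about cefazolin. This timing does not cover biofilm attached to implants.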